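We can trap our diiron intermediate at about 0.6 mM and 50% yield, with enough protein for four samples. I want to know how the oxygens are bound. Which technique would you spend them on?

I'd spend them on resonance Raman with oxygen isotopes, assuming the intermediate has a visible absorption band to excite. It reports directly on the bound oxygen, and resonance enhancement helps pick your 0.3 mM intermediate out of the mixture. That concentration is workable, though you should expect long collections.

Make one sample with ordinary oxygen, one with oxygen-18, and one with mixed-label gas, keeping the fourth portion of protein in reserve. Run the first before committing the others. A peroxide typically shows an O-O stretch around 800 to 900 cm⁻¹ that drops by 40 to 50 cm⁻¹ on full labeling, plus an Fe-O stretch around 450 to 500 cm⁻¹. With statistically scrambled gas, a 1:2:1 pattern supports equivalent oxygens, while a split central band indicates asymmetric binding. Splitting can go unresolved, so examine the Fe-O region too and compare with calculated frequencies.

Excite within the charge-transfer band, often near 650 nm for a diferric peroxide. Work at 77 K, start with a few milliwatts, spin or move the sample, and compare successive scans for bleaching. Leave out glycerol, whose bands overlap the O-O region, and check fluorescence beforehand on leftover resting protein. When you've finished with a sample, thaw it, let it decay and remeasure for a free control.

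If protonation is the remaining question, make the fourth sample in deuterated buffer. Otherwise I'd use it for Mössbauer, provided you can enrich with iron-57, to establish the oxidation states, the yield and whether the irons are equivalent.

Mössbauer becomes my first choice if there's no useful chromophore, or if fluorescence or photolysis defeats Raman. If the intermediate has a spin of one-half, oxygen-17 ENDOR is the better route to the oxygens. I'd put EXAFS last, because at 50% yield the averaged distances are hard to assign.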